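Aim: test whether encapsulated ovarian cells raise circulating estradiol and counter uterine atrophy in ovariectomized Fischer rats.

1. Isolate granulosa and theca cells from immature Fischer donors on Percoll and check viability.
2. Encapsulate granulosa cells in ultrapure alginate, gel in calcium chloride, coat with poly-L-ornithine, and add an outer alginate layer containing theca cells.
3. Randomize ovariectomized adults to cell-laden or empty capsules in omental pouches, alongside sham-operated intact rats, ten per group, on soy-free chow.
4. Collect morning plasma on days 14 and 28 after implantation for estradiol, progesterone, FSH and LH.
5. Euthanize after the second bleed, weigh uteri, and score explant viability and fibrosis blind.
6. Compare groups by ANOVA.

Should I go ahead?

The capsule design preserves the cooperation needed to make estradiol: theca cells supply androgen under LH, and granulosa cells aromatize it under FSH. Steroids should cross the coating readily. Poly-L-ornithine could slow FSH entry, but such coatings can admit proteins of roughly 30 kDa, so I would not assume the core is cut off. The theca cells lie outside that barrier, although inbred Fischer donors and recipients make rejection unlikely. Calcium alginate can soften or attract fibrosis, but ultrapure material and a four-week study limit that risk, and your explant scoring should reveal serious deterioration.

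A false positive seems unlikely. Soy-free chow removes the main dietary estrogen source, while randomization and empty capsules account for surgery, material effects and steroids from other tissues. Cycling will broaden the intact group's hormone values, but your main comparison is between the ovariectomized groups. Low rat estradiol is difficult to measure, yet uterine weight provides an independent measure of cumulative exposure, supported by FSH and LH.

The implant site deserves the most thought. The omentum drains largely into the portal circulation, so the liver could clear much of the estradiol even from healthy capsules. Against that, the pouch offers a good blood supply and easy retrieval, and high gonadotropins after ovariectomy should drive secretion strongly. The uterus also responds to modest sustained exposure. Hepatic clearance could shrink the effect, but it could not create one, and your stated question is whether these implants deliver enough hormone systemically. A negative result would answer that for this dose and site, without proving that the cells made no hormone.

I would go ahead as planned. I am fairly confident that the design will give an interpretable answer, though less sure that any restoration will reach intact levels.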